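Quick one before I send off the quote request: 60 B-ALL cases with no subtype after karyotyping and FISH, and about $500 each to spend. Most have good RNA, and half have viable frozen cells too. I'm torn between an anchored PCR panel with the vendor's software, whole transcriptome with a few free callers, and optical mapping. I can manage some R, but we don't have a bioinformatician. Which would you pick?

I'd pick whole transcriptome. Cases unresolved by karyotyping and FISH are enriched for DUX4-rearranged, Ph-like, PAX5alt, ZNF384 and MEF2D subtypes, and RNA-seq gives you both the fusions and the expression profiles to classify them.

- Request stranded libraries, 2 × 100 or 2 × 150 reads, and 50 to 100 million pairs per sample. This often fits within $500 at an academic core.
- Have the quote include gene counts plus Arriba and FusionCatcher output, which spares you the heavy computing.
- Run ALLCatchR on the counts in R, then check each subtype against the fusions. Expression identifies DUX4 cases even when callers miss the rearrangement.

The anchored panel is better if you mainly need quick clinical reporting of kinase fusions, but it misses untargeted genes and most expression-defined subtypes. Optical mapping would cover only the half with cells and could consume your whole per-case budget, so save those vials for whatever remains unresolved.

Send about eight cases first, plus two with known subtypes if you have them. Check blast percentages too, since classification gets less reliable as normal cells dilute the signal. Any leftover money is well spent on SNP arrays for ambiguous cases, which can reveal masked hypodiploidy and IKZF1 deletions.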